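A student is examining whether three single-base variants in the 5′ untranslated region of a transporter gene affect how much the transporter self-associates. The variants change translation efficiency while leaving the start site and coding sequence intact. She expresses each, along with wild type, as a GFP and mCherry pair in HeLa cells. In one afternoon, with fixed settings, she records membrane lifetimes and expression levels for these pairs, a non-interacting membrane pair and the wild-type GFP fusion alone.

**Question 1. When does a comparison of variants require a donor-only sample for each?**

It does when the donor-tagged proteins differ. One amino acid replacement, even far from GFP in a protein that works normally, can be accompanied by a lifetime change on the scale of FRET itself. It is unclear how frequently that occurs, so each distinct donor protein is measured without acceptor.

**Question 2. Does this student need those additional samples?**

She does not. Her base changes lie outside the coding sequence and preserve the start site, so all four donor constructs make an identical protein. The wild-type GFP fusion, recorded in the same compartment and session, is the correct reference for all of them.

**Question 3. How should she proceed?**

She should apply E = 1 − τDA/τD in the ordinary way, with each pair's amplitude-weighted lifetime as τDA and the shared donor-only value as τD. Because the variants alter abundance, she should plot E against measured acceptor density and compare it with the non-interacting pair to separate association from crowding.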